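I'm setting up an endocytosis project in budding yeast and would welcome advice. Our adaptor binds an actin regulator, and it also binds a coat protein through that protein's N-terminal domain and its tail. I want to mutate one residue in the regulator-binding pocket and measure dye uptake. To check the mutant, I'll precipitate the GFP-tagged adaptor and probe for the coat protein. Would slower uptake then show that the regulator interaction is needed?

It would not settle the matter. Your adaptor might lose its hold on one part of the coat protein and still precipitate it through the other. Nobody can say in advance whether your substitution does that, so test it.

Make tagged coat proteins in three forms: complete, lacking the N-terminal domain and lacking the tail. Combine each with the wild-type and mutant GFP adaptors used for dye uptake. Process them together from matched lysates, and verify that the two adaptors are similarly abundant. The comparison is readable when wild type precipitates all three forms.

Should the mutant miss a shortened form, it has another binding defect. In that case, disable each coat contact separately in the same strain background, and include an unaltered strain to confirm normal uptake. A contact whose removal leaves uptake normal is dispensable. If uptake needs the contact your mutant lost, the mutant can't tell you about the regulator.

Credit the regulator as the likely cause if all three pull-downs resemble wild type. If one fails, withhold that assignment.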